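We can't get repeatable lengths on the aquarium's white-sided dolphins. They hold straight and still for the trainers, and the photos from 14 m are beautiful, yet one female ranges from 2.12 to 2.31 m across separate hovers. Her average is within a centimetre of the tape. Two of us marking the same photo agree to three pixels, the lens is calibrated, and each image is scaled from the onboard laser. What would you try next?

I would fly higher next. Your checks largely clear marking and calibration, and a correct average with scatter between hovers suggests a scale that varies from photo to photo. Any percentage error in height passes straight into length, and over water a laser rated at 0.1 m may effectively scatter by 0.3 to 0.4 m. At 14 m that is a CV of 2 to 3%, enough to explain her range, while at 40 m it is 1% or less.

Tilt and unreliable returns from clear, smooth water are the likely sources. The beam can glance away, return from below the surface, or catch the deck or a trainer. Hover with it well clear of the pool edge, discard dropouts and jumps, correct for tilt, and take the median over three to five seconds. Next likeliest is a clock offset that pairs photos with readings taken while climbing or descending. Photograph the logger's time source to align the clocks, and hold height for five seconds either side of each shot. A smaller possibility is a drooping tail, which looks straight from above but is obvious on a phone video from the side.

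You can check before flying again by plotting her calculated lengths against laser height and inspecting the raw trace around the extremes. If the long estimates coincide with high readings, suspect the laser. Better still, measure a fixed poolside feature in those photos. If it grows and shrinks with her, the problem is scale, and if it stays constant, look at her posture and depth.

For the next session, float a rigid 2 m pole beside her and make about ten separate hovers at 14 m and ten at about 40 m, if permitted. That suits a 25 mm lens on Micro Four Thirds, so go somewhat lower with a wider lens, and confirm that the rostrum and fluke notch stay clear. Scale each image once by laser and once by pole. If pole scaling removes the scatter, you have confirmed a ranging problem. The extra height should cut the laser scaled scatter to roughly a half or a third with a similar average, though the gain depends on your equipment.

For routine aquarium measurements, I would simply keep the pole in frame, level with her body, and average five hovers. That avoids the laser entirely, unless your aim is to validate it for wild dolphins.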